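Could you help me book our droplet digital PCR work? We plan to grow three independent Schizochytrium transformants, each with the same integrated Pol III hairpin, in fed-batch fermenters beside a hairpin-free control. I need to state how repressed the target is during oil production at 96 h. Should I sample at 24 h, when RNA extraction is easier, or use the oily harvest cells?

Use the harvest cells. Hairpin silencing in Schizochytrium can wane with culture age, so even a precise early count may overstate repression during production.

Divide target copies by those of a reference that is stable across growth phases. Knockdown is one minus the transformant's ratio divided by the control's, both taken at 96 h. That time point answers your question.

Freeze 24 h pellets too, and assay them if harvest knockdown disappoints. Only if they reveal a substantial fade should you trial fission yeast RNA-dependent RNA polymerase, comparing silencing, growth and titer with and without it.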